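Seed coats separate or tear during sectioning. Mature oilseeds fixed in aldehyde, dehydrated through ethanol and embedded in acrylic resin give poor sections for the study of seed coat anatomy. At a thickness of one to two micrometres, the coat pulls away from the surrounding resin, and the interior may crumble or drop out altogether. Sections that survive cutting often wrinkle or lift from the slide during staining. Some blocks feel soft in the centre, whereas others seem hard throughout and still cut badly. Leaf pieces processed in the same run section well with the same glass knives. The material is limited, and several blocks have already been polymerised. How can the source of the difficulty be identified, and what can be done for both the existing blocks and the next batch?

The likeliest cause is poor infiltration, because the mature coat is a strong barrier and the oily interior resists resin. Good leaf sections largely clear the resin and knives.

Cut through one poor block of each kind. A soft, greasy or crumbly centre indicates incomplete infiltration or curing. A firm seed with a clean gap around it indicates poor bonding to the coat.

For soft blocks, try another day or two of curing with oxygen excluded. If that fails, expose the tissue, soak in fresh resin for several days and polymerise again, testing one block first. For hard blocks, trim to a small face containing mostly coat and cut slowly, with a diamond knife if available. Flatten sections on water drops on adhesive slides, dry at about 60 °C for at least an hour, and stain briefly.

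For the next batch, halve the seeds or cut off both ends before fixing under gentle vacuum. Remove most of the embryo if only the coat matters. Dehydrate for at least an hour per step, then give a day each in 25, 50 and 75% resin and about a week in pure resin, rotating in the cold with daily changes. If the coat still separates, try Spurr's epoxy on a few seeds.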